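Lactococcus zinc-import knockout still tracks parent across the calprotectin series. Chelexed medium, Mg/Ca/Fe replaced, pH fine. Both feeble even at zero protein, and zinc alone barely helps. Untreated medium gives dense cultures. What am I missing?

My best bet is manganese. Chelex removes it, it isn't on your replacement list, and lactococci use it for superoxide defense and several enzymes. With both strains limited by something other than zinc, the importer has no chance to matter.

Leave out the calprotectin for now and test the parent in Chelexed medium with no addition, manganese (try 25 µM), zinc (5 to 10 µM), both, and both plus a full trace mix. Run untreated medium alongside. The combination matters because both metals may be limiting.

- If manganese alone restores growth, put it in the base medium and add no zinc.
- If it takes manganese plus zinc, put manganese in the base medium and titrate zinc down to the lowest level that lets both strains grow.
- If only the full mix works, omit its components one at a time to find the missing metal.
- If nothing works, check that you restored enough magnesium, around 1 to 2 mM, and filtered out all the resin before adding metals. Then try fresh amino acids and vitamins, since Chelex can remove some organic nutrients too.

Keep the cultures static, because aeration adds oxidative stress that manganese-starved cells handle poorly. If the medium still won't recover, use a chemically defined medium with zinc omitted, or untreated medium with calprotectin doing the depletion.

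Once the zero-protein cultures grow well, repeat the series with washed cells pregrown in low zinc, keeping about 2 mM calcium present for tight metal binding. Calprotectin also sequesters manganese, so keep manganese in excess throughout the main series, leaving only zinc limiting. Each 100 µg/mL binds about 4 µM manganese, so 25 µM covers doses up to about 400 µg/mL. This may not expose the defect in every organism, so check at an inhibitory dose with neither metal, each alone and both, at 25 µM. The knockout should fall behind with manganese alone and recover when zinc is added too. If you can get it, also try the variant lacking the manganese-binding site, which still binds zinc at its other site.

Before spending more protein, run the knockout through the zinc titration too. If it tracks the parent even where growth clearly depends on zinc, verify the deletion and look for a second importer.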